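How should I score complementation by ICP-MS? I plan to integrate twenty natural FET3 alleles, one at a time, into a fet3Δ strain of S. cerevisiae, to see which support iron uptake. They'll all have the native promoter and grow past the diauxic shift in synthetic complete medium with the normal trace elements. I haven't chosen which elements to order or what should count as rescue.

Best answer. You're testing an importer whose cargo is under homeostatic control. The amount of a necessary cargo may barely move when import fails, so a dead allele could give normal iron and be scored as functional.

Order molybdenum too. Losing FET3 can raise it by 20–100% while iron, copper, cobalt, manganese and zinc look unchanged. This is unexplained and not widely replicated, and other labs see lower Fe or Cu in uptake-impaired strains, so keep those on the list, plus K and Mn.

First check that Mo is measurable, and higher in your empty-vector strain and iron-limited wild type than in untreated wild type. If so, run four cultures per allele. Provisional rescue means that Mo, Fe and Cu all match wild type. Persistently high Mo suggests continuing iron deficiency, though with low K and Mn you should suspect damaged mitochondria. Confirm your calls on iron-chelated medium, and on glycerol with and without extra iron or copper.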